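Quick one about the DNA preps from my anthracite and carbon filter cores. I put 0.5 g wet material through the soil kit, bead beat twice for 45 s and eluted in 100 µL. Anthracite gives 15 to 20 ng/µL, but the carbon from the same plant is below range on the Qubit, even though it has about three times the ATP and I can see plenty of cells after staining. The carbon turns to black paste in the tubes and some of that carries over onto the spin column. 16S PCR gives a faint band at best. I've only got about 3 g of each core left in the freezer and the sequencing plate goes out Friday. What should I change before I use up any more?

Most likely the carbon is adsorbing your DNA as soon as the cells lyse. Bead beating exposes fresh surface, and the fines on the column make things worse. Anthracite has little porosity, so it escapes this. I'd detach the cells first and keep the carbon out of the bead tube.

Put 0.5 g in 5 mL of sterile PBS with 0.1% sodium pyrophosphate, sonicate in a cool bath for two minutes, and vortex briefly. Let the grains settle, collect the liquid, and repeat twice. Catch the pooled cells on a 0.2 µm membrane and extract that. Freezing will have burst some cells, so expect some loss.

Alongside it, try direct extraction of 0.25 g with the adsorption sites blocked. Mix in sterile skim milk powder at about 40 mg per gram before lysis, use a phosphate-containing lysis buffer if your kit has one, and beat once for 20 to 30 s. Avoid salmon sperm DNA, which would inflate the Qubit reading. For both methods, spin the lysate at full speed for five minutes, transfer it and spin again until no black remains. Elute in 30 to 50 µL and pass the eluate through twice.

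Run this comparison on your least valuable core, or on fresh carbon if the plant can supply it. Include blanks, especially for the milk, which can carry bacterial DNA. Today, without spending any core, you can also amplify your existing extract neat and at 1:10, and spike some into an anthracite PCR. A better band on dilution, or a suppressed anthracite band, means inhibition, which a magnetic bead cleanup should fix. Otherwise, the problem is DNA loss.

Use the winning method on all the cores, including the anthracite, so extraction bias doesn't look like a media effect, and keep 1 g of each in reserve. If yields stay low, pool and concentrate duplicate preps and call the facility, as many accept under 1 ng/µL for amplicons if it amplifies cleanly.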